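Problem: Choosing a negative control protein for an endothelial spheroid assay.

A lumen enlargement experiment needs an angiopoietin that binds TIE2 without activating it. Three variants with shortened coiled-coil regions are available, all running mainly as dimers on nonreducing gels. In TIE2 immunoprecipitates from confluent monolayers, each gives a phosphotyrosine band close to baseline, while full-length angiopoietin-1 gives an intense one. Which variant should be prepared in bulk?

Likely complication: These variants are mostly dimers, and poorly oligomerized angiopoietins can activate a junctional TIE2 pool too small to register after lysis. Your negative control could be an agonist.

Action: Before scaling up, expose confluent cells to each variant for an hour, alongside vehicle and angiopoietin-1. Stain for phospho-Tyr992 and total TIE2. Trace several hundred cell contacts per treatment using only the total channel, then calculate their background-corrected phospho/total ratios. Choose a variant only if it stays at vehicle level through three independent experiments in which angiopoietin-1 works.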